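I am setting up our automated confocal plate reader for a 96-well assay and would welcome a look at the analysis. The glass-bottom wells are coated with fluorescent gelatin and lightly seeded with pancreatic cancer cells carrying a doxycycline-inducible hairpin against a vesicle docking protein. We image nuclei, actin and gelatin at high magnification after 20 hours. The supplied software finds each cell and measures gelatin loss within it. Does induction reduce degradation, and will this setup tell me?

It will tell you only about the gelatin that cells are covering. Vesicles can carry protease into the rest of the well, and your hairpin might alter that digestion far more than the local kind. A whole-well total per nucleus would blur the two together.

Add a second region to the software by inverting the filled actin mask. Detect spots in both regions with a single threshold and size limit, validated against blind manual counts so that tiny spots are retained. Export the percentage of degrading cells, enclosed spots per degrading cell, and exterior spots per square millimetre of uncovered gelatin. Reserve coated wells with medium alone to measure false detections.

Run at least three independent plates, and check that induction leaves cell density comparable, because dividing by uncovered area does not adjust for how many cells are secreting.

Also record a time-lapse in identically coated wells, with and without doxycycline. Slower cells could leave fewer footprints and mimic reduced release. If speed is unchanged, follow up by testing conditioned medium and pelleted vesicles for the protease.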